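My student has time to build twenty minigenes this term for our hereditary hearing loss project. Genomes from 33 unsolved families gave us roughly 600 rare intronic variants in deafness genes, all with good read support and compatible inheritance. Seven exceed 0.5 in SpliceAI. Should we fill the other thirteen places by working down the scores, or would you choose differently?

Keep the seven, but hold places for two classes that working down the scores can miss.

The first is branchpoint disruption, which may sit at the very bottom of a SpliceAI ranking. Overlay all 600 variants on branchpoints mapped 3–100 nucleotides before acceptors, merging predicted with experimental sites. Mind the gene's strand and the full length of each deletion. Take substitutions and deletions that alter the branchpoint or either of the two preceding bases. The strongest candidates erase the motif or change the branchpoint or −2 base, particularly in an intron with no alternative branchpoint. Poor conservation is no reason to reject one.

The second is a newly formed acceptor dinucleotide between the branchpoint and the native acceptor. Search for it explicitly, and keep it even if it looks like a feeble splice site.

Divide the places by segregation and clinical fit, without consulting SpliceAI again. How much this adds over a lenient cutoff is unknown, so try published variants of both classes through each route. Your student's constructs should report retention as well as skipping, and many will probably be negative.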